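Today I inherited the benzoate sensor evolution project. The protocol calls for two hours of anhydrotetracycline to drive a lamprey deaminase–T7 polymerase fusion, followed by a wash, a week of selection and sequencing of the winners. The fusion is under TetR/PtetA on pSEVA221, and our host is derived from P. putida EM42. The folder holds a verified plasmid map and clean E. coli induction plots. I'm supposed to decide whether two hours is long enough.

That question assumes there is a pulse, and E. coli plots can't tell me that. This cassette can be essentially on in P. putida without inducer, and low copy number won't protect me. With our combination I should expect about 1-fold induction. Washing would stop nothing, and my winners would keep mutating throughout selection.

I shouldn't treat that as certain. It has little independent support, and other labs get varying degrees of regulation from Tet cassettes, some with this very name.

So I'll swap GFP into our plasmid and put both hosts through the cytometer at zero, one and two hours, with either no inducer or 0.5 µM. Empty-vector cells will supply the background. From the medians I want (induced − empty)/(uninduced − empty).

If the peaks pull apart, I can optimise dose and duration. If they sit together, bright, with a ratio near one, I'll retune or replace the regulator to get a real pulse. Otherwise, we must treat this as continuous evolution, with the clock starting at transformation.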